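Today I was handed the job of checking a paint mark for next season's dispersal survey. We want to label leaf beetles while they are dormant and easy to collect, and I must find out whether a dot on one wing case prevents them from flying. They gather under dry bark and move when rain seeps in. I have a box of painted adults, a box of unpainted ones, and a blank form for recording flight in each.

Ordinarily I would toss both lots and compare, but dormant beetles might ignore that even with their flight intact. Two zeros would tell me nothing about paint, and could fool me into calling both lots flightless.

I need them to want to leave. They move away from seepage, so I will use a wet earthen tile, half covered by water in a tray and clear of its edges. With walking blocked, getting dry means flying.

The idea has only been described qualitatively for one darkling beetle, so I will first try unpainted dormant adults, some on the tile and others tossed. That will also let me fix a deadline well after the slowest departure. If they swim off or never budge, I will need another escape stimulus.

Then I will test about 20 random beetles from each box, singly and under matching conditions, recording flights, stays and water entries. Comparing the proportions that fly will address takeoff. Whether paint shortens their flights remains a separate question.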